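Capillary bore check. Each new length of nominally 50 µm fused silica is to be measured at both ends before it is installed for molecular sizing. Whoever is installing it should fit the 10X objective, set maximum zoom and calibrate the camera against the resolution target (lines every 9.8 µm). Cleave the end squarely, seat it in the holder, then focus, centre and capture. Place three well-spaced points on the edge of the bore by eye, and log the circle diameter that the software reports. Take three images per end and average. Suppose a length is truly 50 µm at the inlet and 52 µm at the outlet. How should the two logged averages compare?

The difference to be detected is 2 µm in diameter, or 1 µm in radius. A typical 10X objective resolves roughly 1 µm, and camera pixels at high zoom probably span a few tenths of a micrometre. The position of a clean edge can be located more finely than the resolution limit, so the optics are adequate.

People may place that edge differently, perhaps shifting a diameter by roughly 1 µm. Here, however, one installer measures both ends with the same optics, so a habit of clicking inside or outside the boundary largely cancels. Erasing the difference would require that person's criterion to move by a full micrometre in radius between ends, which is unlikely with square cleaves and good focus. Calibration error is also shared, and even a 3% error changes the difference by only 0.06 µm.

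Random placement error does not cancel. With a rough radial uncertainty of 0.5 µm per point, three well-spaced points give about 0.6 µm uncertainty in diameter. Averaging three images reduces this to about 0.35 µm per end, or 0.5 µm for the difference between ends. The true difference is about four times larger.

The outlet average should therefore exceed the inlet average by about 2 µm, or 4%, give or take roughly 0.5 µm. The logged values should be near 50 and 52 µm, possibly with a small common offset that depends on the operator and calibration.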